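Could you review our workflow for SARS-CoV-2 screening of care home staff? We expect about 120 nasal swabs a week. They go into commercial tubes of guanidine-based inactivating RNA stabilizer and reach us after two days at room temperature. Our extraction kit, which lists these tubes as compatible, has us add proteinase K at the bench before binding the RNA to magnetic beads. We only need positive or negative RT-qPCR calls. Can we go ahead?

Most people would follow the kit and add proteinase K when the samples arrive, and that is the right choice here.

Late addition becomes a concern when swabs travel in water or a medium that leaves nasal RNases active. RNA can then degrade on the road, and staff have to uncap infectious material to add the enzyme. In that setting, it makes sense to issue tubes already containing 0.4 mg/mL proteinase K in water.

Your swabs, however, enter an inactivating stabilizer immediately. It already suppresses RNases during the journey, so the protease is needed only for its ordinary job in extraction.

1. Confirm that your transit time and temperature fall within the tube manufacturer's limits.
2. Follow the specified inactivation contact time and your usual biosafety procedures. Keep bleach away from guanidine waste.
3. Add proteinase K as directed and complete the bead purification, including every wash, since guanidine inhibits amplification.
4. Run your normal positive, negative and internal controls.

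Once your routine local verification is complete, you can start screening with the workflow as written.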